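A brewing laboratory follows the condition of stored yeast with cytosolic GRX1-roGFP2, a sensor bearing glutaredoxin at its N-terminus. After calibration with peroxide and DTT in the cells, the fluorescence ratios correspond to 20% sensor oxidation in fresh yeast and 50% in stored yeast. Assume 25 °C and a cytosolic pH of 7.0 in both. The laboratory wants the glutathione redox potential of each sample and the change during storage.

**1. Which midpoint belongs in the calculation, and why?**

Use the fusion's own midpoint, about −290 mV. Borrowing the customary roGFP2 value of −280 mV seems safe because catalysts do not shift equilibria. However, adding a domain alters the protein and can change its disulfide stability. Support for the exact figure is limited. To check it, titrate free and fused proteins together in degassed reduced/oxidized DTT at pH 7.0, equilibrating for 2–3 hours.

**2. What are the two potentials?**

With OxD as the oxidized fraction, E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7), in mV. Fresh yeast is at about −308 mV and stored yeast at −290 mV. Both readings fall inside the reliable range of roughly 10–90% oxidation. Report them with the midpoint and pH.

**3. Which conclusions would the borrowed midpoint spoil?**

The absolute values would become −298 and −280 mV, each 10 mV too oxidizing, which would distort comparisons with other constructs or publications. The 18 mV rise during storage would survive, because the offset cancels on subtraction.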